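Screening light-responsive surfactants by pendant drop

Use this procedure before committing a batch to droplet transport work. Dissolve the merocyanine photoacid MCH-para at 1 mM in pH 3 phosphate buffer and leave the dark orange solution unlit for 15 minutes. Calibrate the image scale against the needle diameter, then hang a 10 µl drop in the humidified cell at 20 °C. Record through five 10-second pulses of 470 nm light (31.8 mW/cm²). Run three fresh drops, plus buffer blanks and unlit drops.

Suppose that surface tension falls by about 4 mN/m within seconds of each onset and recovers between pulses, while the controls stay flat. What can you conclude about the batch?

The flat buffer blanks show that the lamp does not disturb the imaging or the shape fit, and the flat unlit drops show that evaporation and slow adsorption are not shifting the baseline. The response therefore needs both the compound and the light.

An orange solution absorbs blue light that the buffer does not, so the blank cannot exclude warming, but a rough energy estimate can. A 10 µl drop presents about 0.06 cm² to the beam and intercepts about 2 mW, or 20 mJ per pulse. Its heat capacity is about 42 mJ per degree. Even if it absorbed all that light and lost no heat, it would warm by only about 0.5 °C. The surface tension of water falls by roughly 0.15 mN/m per degree, so this would give less than 0.1 mN/m per pulse. A fall of 4 mN/m would need more than 25 °C of warming. Nor could the lit face stay much hotter than the rest, since heat spreads over a millimetre of water in seconds. Heating is far too small to matter.

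The behaviour fits the known photochemistry. At pH 3 in the dark, the compound is mainly in its protonated merocyanine form. Blue light closes the ring to the spiropyran, releasing a proton and changing the molecule's surface activity, and the open form returns thermally when the light goes off. Recovery through five pulses shows that the change is reversible, and three fresh drops show that it is repeatable.

The batch passes the screen. It acts as a reversible photoswitchable surfactant, lowering surface tension by about 4 mN/m within seconds under these conditions, and can go forward to droplet transport work.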